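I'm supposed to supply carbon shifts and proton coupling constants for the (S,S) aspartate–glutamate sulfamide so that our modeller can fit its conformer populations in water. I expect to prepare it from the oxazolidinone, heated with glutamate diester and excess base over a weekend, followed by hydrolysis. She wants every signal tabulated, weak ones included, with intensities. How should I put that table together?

First I must know that the signals belong to one compound. This preparation can give diastereomers, and she could end up fitting an epimer as a minor conformer. The mass would look fine. I'll spike a portion with the isomer made from (R)-glutamate, checking that it resolves and whether the weak signals grow. If there's a mixture although my esters are enantiopure, I'll try the sulfamoyl chloride procedure complete, activating without base, coupling briefly and mildly, and hydrolysing at room temperature. Then I'll remeasure and tabulate a sample shown to contain one diastereomer.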